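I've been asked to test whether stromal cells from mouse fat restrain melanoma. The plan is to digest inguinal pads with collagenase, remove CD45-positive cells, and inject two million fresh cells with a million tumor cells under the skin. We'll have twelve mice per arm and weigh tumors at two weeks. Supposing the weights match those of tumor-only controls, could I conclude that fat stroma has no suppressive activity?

That conclusion would stretch one dose to cover all doses. It rests on the idea that if plenty does nothing, less must do nothing too. But the effect of a cell mixture needn't climb with its quantity, and where it falls instead, the largest dose can be the least informative.

My only dose is two stromal cells per tumor cell. If fat stroma works best when sparse, I'd record a false negative and drop a useful source. I have a specific reason to wonder: fresh CD45-depleted marrow stroma can suppress melanoma clearly at one per ten, marginally at one per one, and undetectably at two per one. The cause hasn't been established, and labs disagree even about marrow. For fat, it's only a suspicion, and any effective range may lie elsewhere.

So matching weights would let me write "no detectable suppression at a ratio of 2", and nothing broader. To go further I need a fresh titration, heading downward. I'll keep 10⁶ tumor cells throughout and add groups with 10⁵ and 10⁶ fat stromal cells, plus 3 × 10⁴ if mice allow. If the suspicion is right, a low-dose group should carry lighter tumors, and I'll confirm that with a separate isolation before claiming activity.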